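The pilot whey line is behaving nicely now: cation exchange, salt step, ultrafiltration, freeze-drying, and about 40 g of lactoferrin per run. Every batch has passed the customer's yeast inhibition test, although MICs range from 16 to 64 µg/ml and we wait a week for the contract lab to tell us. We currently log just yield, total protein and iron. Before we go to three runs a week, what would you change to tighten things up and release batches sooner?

I would bring the yeast test in house, using the customer's strain and method, for results in 24 to 48 hours. Your MICs are 32 µg/ml plus or minus one dilution, which is normal assay scatter, so leave the process alone.

Aliquot one good batch as a frozen reference for every plate, and compare IC50s from triplicate optical density curves for better precision. Also log HPLC purity, iron saturation, moisture and final retentate conductivity, since residual salt can weaken activity, along with hold times and drying temperatures.

Run alongside the contract lab for about ten batches, then agree release limits with the customer and send out only every fifth to tenth batch. If you cannot culture yeast away from production, blend each week's runs into one lot for the contract lab. Don't release on purity and iron alone, since potency may also depend on lactoferrin fragments. Any chemical release test should include a fragment profile (SDS-PAGE at 2 and 100 µg per lane) and be validated against MICs.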